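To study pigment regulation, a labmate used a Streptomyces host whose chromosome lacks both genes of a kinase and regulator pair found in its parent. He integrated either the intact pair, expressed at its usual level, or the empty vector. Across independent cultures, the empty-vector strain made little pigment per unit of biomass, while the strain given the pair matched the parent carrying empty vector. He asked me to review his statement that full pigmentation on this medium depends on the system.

I checked whether any strain carried one partner without the other. That is when an unpaired signalling protein can create a defect and make a dispensable system appear necessary. His host has neither gene, and he supplied them together, so every culture had the whole system or none of it.

The rescue can be read in the standard way. Pigment is low without the pair and returns with it, which supports his statement. I told him to plot the three strains side by side, show the uncertainty and write it up.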